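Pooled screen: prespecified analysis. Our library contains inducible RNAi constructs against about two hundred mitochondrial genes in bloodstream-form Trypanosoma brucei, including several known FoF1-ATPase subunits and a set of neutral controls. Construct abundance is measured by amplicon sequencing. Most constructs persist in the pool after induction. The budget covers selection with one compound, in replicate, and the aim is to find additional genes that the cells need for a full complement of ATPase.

The selecting compound will be carboxyatractyloside, an inhibitor of the ADP/ATP carrier that imports the enzyme's substrate. Selection needs a dose that suppresses depleted cells while sparing normal ones. Oligomycin offers only about a twofold window even for strong knockdowns, so milder ones would probably be missed. Carrier inhibition can open a window of tenfold or more.

This expectation rests on little evidence, none of it from pools. We will therefore first titrate both compounds against parental cells and a viable OSCP knockdown, with and without inducer, allowing for millimolar carboxyatractyloside. We will choose a dose that inhibits the induced knockdown and barely affects the controls.

After about four days of induction, induced and uninduced pools will each be split into drug and vehicle arms. With counts normalized to neutral constructs, the score is log2(drug/vehicle) in the induced pool minus the same quantity in the uninduced pool. Hits must fall below the spread of neutral scores.

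Constructs that kill without drug will be examined separately and early. Hits will be retested individually, with blue native and carrier immunoblots, because faulty ATP supply could also score.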